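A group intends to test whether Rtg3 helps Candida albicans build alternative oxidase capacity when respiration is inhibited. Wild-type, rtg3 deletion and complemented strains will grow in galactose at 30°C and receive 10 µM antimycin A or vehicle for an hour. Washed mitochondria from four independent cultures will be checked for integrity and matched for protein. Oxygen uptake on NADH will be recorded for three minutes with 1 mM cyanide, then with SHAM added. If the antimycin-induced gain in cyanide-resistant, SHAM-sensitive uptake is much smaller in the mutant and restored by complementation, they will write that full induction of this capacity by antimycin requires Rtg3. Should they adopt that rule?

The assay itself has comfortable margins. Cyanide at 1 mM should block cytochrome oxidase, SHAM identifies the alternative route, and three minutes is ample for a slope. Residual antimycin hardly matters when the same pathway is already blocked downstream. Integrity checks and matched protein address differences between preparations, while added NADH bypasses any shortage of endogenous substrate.

Could cyanide be a second stimulus, though? It is a reactive compound, and in living cells it might alter gene expression in ways that antimycin does not. Here it meets only washed mitochondria, for a few minutes. Alternative oxidase is encoded in the nucleus and made on cytosolic ribosomes, so these preparations cannot induce it. The assay reads the capacity that was built before harvest, when the only difference in treatment was antimycin or vehicle.

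Does the comparison then support the sentence? Subtracting each strain's vehicle value separates induction from any difference in basal capacity. Four independent cultures show whether the deficit is reproducible, and rescue by complementation argues against an unrelated mutation. The wording asks no more than this. It names antimycin as the stimulus, allows some induction to remain without Rtg3, and does not say whether Rtg3 acts directly.

They should adopt the rule and run the experiment as planned. If the mutant's gain is much smaller and complementation restores it, they can write that full induction of this capacity by antimycin requires Rtg3.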